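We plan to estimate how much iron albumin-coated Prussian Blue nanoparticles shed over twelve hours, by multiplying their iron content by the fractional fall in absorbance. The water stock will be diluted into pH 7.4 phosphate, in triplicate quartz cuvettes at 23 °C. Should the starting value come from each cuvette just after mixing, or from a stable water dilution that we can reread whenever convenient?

Your calculation turns every bit of vanished signal into an amount of one product. That overcounts if the sample undergoes some additional change that its reference never experiences. In RNA research, crosslinked RNA–protein complexes carry extra unbound protein through an extraction, so a separately processed control without them makes binding look too strong. The cure there is to give both a shared background.

A water dilution similarly misses something that happens in your cuvettes. At pH 7.4, the absorption band moves to shorter wavelengths and sinks by around 20% within seconds. Acid reverses this, and it isn't decomposition. If a tenth of the material really broke down, you would calculate about 28%, nearly tripling your iron estimate.

Take the first option. Blank with phosphate at 23 °C, add stock to the same buffer, mix, and read near 688 nm within a minute. Real breakdown takes hours, so you will miss little. Confirm that pH stays steady, and calculate the fraction lost as 1 − A(12 h)/A(0), using each cuvette's own initial reading.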